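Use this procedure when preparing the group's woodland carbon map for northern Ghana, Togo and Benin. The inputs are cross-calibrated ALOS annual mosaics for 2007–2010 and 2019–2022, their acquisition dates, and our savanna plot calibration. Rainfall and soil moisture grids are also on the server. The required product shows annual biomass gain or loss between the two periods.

1. Calculate annual percentage change in linear power, at one hectare, for all 16 early–late pairs. This exposes false stripes from individual overpasses. Moisture correction may leave these behind, probably partly because of the supplier's earlier adjustments.
2. Divide each map by acquisition interval in days, within windows measuring 240 km across track by 90 km along. This isolates path combinations.
3. Record each segment's first and third quartiles and its fraction of wooded pixels above the median of all pairs. Together, these detect strong and faint anomalies.
4. Flag segments with any value beyond the window's 10th–90th percentiles, pooling all pairs. Patchy clearing seldom shifts whole segments.
5. Step windows by one-third and mask a pair wherever most windows flag it, so that no single placement decides.
6. Composite each period's backscatter and dates, weighting years by their unmasked pairs. This is the crucial step, because suspect acquisitions now contribute little or nothing.
7. Convert to biomass, subtract and divide by each pixel's interval, since effective dates vary.
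8. Inspect seams, known clearings and stable sites, because bias affecting an entire period passes this screen.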